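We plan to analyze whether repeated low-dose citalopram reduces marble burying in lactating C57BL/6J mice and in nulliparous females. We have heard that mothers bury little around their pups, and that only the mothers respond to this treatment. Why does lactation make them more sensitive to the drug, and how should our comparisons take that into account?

Dams with pups bury about one of 20 marbles in any familiar or novel test cage, leaving almost no measurable decrease. Separated dams bury more, and repeated low-dose citalopram returns them to roughly that floor without detectably affecting nulliparous females. Greater sensitivity during lactation is only a candidate explanation, since the drug might instead dampen the immediate response to losing the litter. We will therefore remove pups, compare treated dams with equally separated vehicle controls, and report burying during pup separation. We will judge the dose for dams from that comparison, whatever the nulliparous females show.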